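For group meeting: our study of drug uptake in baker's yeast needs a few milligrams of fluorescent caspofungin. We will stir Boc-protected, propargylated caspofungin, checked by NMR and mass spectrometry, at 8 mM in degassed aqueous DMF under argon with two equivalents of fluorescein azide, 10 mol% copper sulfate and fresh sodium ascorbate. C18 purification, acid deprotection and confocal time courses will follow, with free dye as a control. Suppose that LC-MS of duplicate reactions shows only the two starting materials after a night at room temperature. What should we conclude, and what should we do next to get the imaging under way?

Two intact starting materials suggest that the catalytic cycle hardly turned over. A missing alkyne is unlikely given the NMR and mass data, and the azide still has its expected mass, so it has not been reduced. Oxygen is the usual suspect, but degassing, argon and fresh ascorbate make it a poor explanation for two complete failures. At 8 mM alkyne and 16 mM azide, dilution is not the problem either. We might miss a product that ionises badly, but we would still see a new dye-bearing peak and loss of peptide.

What stands out is that we have 0.8 mM copper among ten times as much peptide. Even with its amines protected, caspofungin offers a dense array of hydroxyls, amides and a phenol, and its lipid tail may encourage aggregates that bury bound metal. If each molecule holds copper even moderately well, very little may remain available for catalysis, though labs report mixed results on whether protected peptides of this kind stall the reaction. Duplicates would fail identically, and another night or more azide would achieve little. Heating would risk degrading a delicate peptide without addressing the cause.

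Copper sequestration is our best guess, although a hindered alkyne could give the same result. The two differ usefully, because sequestration should give way fairly sharply once copper exceeds the peptide's capacity to bind it. For a few milligrams, there is no reason to economise on metal. The main costs of excess are oxidative damage, which argon helps to restrain, and carryover that could quench fluorescein or stress the yeast.

We will keep the route and repeat a small portion with two equivalents of copper sulfate, premixed with equimolar THPTA, and ten equivalents of ascorbate, checking by LC-MS after one hour and four hours. If the triazole appears, we will treat the remainder likewise and add EDTA before C18 purification to remove the copper. Deprotection and imaging against free dye can then follow as planned.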